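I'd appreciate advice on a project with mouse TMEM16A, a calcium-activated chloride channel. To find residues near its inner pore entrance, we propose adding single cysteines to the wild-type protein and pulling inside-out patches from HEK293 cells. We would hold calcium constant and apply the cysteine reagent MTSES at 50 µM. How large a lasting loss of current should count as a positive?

The natural first move is to pick a fixed cutoff, but that ignores what MTSES does without your cysteine. In inside-out HeLa patches, that dose produces strong, irreversible inhibition of a different channel, C832A-CFTR, with none introduced. Labs' findings conflict, and TMEM16A may be spared, but comparable inhibition would give you false positives.

Start with wild-type patches, applying MTSES or vehicle and then washing, exactly as planned for the mutants. If MTSES removes much of the current, try another reagent and test it likewise. Count only mutants whose change clearly separates from treated wild type.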